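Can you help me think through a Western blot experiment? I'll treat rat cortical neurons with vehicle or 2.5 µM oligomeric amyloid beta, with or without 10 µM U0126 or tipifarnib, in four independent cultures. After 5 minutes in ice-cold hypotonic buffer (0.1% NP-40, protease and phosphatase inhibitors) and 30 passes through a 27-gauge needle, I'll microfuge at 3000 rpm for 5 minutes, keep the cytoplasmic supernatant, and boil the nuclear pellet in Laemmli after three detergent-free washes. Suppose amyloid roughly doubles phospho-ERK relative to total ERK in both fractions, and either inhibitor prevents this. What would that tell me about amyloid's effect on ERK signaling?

A doubling of phospho-ERK relative to total ERK means that a larger share of the recovered kinase carries its activating phosphorylation. The ratio accounts for differences in ERK recovery, and cold lysis with phosphatase inhibitors should preserve the state present at harvest.

The main question is whether the fractions could mix enough to mislead. Cytoplasmic carryover could explain the nuclear doubling only if it supplied much of the pellet's ERK signal. Swelling, 0.1% NP-40 and 30 needle passes should open most cells, and three washes remove soluble material efficiently. If each wash leaves roughly a tenth behind, about a thousandth remains. Some intact cells or attached membranes may persist, but they are unlikely to dominate. Conversely, a spin of roughly 800g is gentle on nuclei, and although some nuclear ERK may leak out, it would have to outweigh the usually larger cytoplasmic pool to create that fraction's response. Mixing also cannot generate a treatment effect absent from both compartments. Lamin or histone H3 and GAPDH blots would document the separation.

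A second consideration is how specifically the drugs identify the pathway. U0126 inhibits MEK, immediately upstream of ERK, so its effect is expected and may include lowering phospho-ERK below baseline. Tipifarnib blocks farnesylation, making Ras, particularly H-Ras, a natural candidate, although other proteins are also farnesylated. That limits identification of the target without undermining the amyloid effect. The inhibitor-only wells will show how much each drug lowers basal signaling.

The result would support the conclusion that oligomeric amyloid beta activates ERK in these neurons, raising its phosphorylated share about twofold in both cytoplasm and nucleus at the time sampled. The response would require MEK activity and, by the tipifarnib result, a farnesylation-dependent step, consistent with Ras–Raf–MEK–ERK signaling. Net movement of ERK into the nucleus and any role in toxicity would be separate questions.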